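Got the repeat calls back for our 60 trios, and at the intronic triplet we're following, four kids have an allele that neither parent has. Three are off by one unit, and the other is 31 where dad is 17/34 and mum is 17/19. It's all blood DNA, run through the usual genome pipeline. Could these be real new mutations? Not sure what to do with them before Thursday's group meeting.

They could be, but four in 120 transmissions is high for most triplets, so suspect calling errors first. One-unit differences are classic miscalls. The 31 could be a real contraction of dad's 34, but they may be identical. Few short reads span 100 bp alleles, so miscalls can be common, particularly inside an Alu.

Before Thursday:

- Check for repetitive flanks, then confidence intervals and spanning reads for all four trios, using REViewer for ExpansionHunter calls. A missed parental allele can resemble a clean homozygote.
- Confirm sample identity and parentage from the SNPs.
- Order primers in unique flanks for fluorescent PCR and capillary sizing, running each family side by side in duplicate.

If it's in an Alu, plan deep long-read amplicon sequencing with one basecalling model, checked against capillary sizes because nanopore counts can be off too. For a mutation rate, retype all 60 trios, since miscalls also hide changes.

Present them as four unconfirmed candidates, with the 31 first to test because longer alleles mutate more often.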